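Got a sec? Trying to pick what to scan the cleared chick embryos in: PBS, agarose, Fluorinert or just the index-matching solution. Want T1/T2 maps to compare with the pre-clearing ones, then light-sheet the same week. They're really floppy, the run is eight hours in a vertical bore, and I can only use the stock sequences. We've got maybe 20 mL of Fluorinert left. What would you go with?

I'd use 1% low-melting-point agarose made up in PBS, assuming your pre-clearing scans were in PBS. That keeps the tissue in the same buffer and stops the embryos slumping over eight hours.

Wash them in several changes of PBS for a day or two, then embed at about 35 to 37 °C in a syringe with the tip cut off, so you can slide the plug out afterwards. Seal it and let it reach bore temperature. Match the earlier temperature and sequences, adding longer recovery times and more echoes, since clearing lengthens T1 and T2. Agarose has a fairly short T2, so leave edge voxels out of the comparison. Compare volumes too, because cleared tissue can stay swollen in PBS, and the extra water mimics lipid loss.

Afterwards, trim the plug and give it a day or two in index-matching solution, with one change. Try a spare embryo first to check that the gel turns clear and nothing distorts.

If you need the embryos free for mounting, use PBS in a snug tube on a set agarose bed, and allow an hour for settling. Save the Fluorinert for firmer specimens where you need a blank background, since floppy embryos float hard in it and can squash against the restraint. Avoid index-matching solution for the main comparison, as it changes relaxation and usually adds proton peaks of its own. If you want to attribute lost contrast to lipids, though, add a scan in 47.5% 2,2′-thiodiethanol, which can reverse the swelling and may restore some contrast. That's uncertain in embryos, so check the spare's volume and include a vial of the medium.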